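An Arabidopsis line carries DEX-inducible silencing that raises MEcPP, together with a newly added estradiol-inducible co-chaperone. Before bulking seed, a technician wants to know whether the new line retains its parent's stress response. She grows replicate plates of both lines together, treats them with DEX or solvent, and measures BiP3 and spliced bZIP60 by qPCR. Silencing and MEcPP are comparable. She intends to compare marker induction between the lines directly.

**1. How do these measurements arise?**

DEX starts silencing, MEcPP accumulates, and the unfolded protein response raises both transcripts. More transcript gives an earlier Ct, so Ct(reference) − Ct(marker) increases with expression on an approximately log2 scale.

**2. Must she replace her solvent groups with plants given both inducers?**

No, she can keep them. That trade matters when estradiol is applied to test a transgene, because estradiol can itself lessen these markers despite normal silencing and MEcPP. The parent must then receive both inducers too. Her plates received only DEX or solvent. Carrying an estradiol-inducible construct does not expose a plant to estradiol, so the chemical cannot have influenced her readings.

**3. How should she analyze and interpret the data?**

She should proceed as intended. For each marker, she subtracts the solvent mean from the DEX mean within each line, then compares those inductions through the line × DEX interaction in a two-way ANOVA. A narrow confidence interval around zero supports a preserved response. A clear difference suggests leaky expression or an insertion effect.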